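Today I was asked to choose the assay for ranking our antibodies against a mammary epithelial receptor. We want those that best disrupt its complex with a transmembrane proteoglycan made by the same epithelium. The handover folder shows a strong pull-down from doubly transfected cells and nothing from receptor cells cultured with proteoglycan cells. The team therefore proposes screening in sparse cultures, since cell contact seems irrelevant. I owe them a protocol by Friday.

Sparse cultures are only suitable if there is no complex across contacts to disrupt, and the folder doesn't establish that. Our receptor might capture a neighbour's proteoglycan only when it already has some beside it. The epithelium allows this, but the co-culture may not have. I could end up discarding antibodies that act at junctions.

Before choosing, I'll give the proteoglycan two different tail tags, leaving its binding motifs free. One population gets tagged receptor plus the HA version, and the other gets only the V5 version. I'll combine them the next day, allow two days of contact, precipitate receptor and measure V5 relative to receptor recovered. HA cannot tell me which cell contributed it.

In parallel I need the old pairing at similar expression, a receptor-free pairing, empty-vector neighbours, and the two populations lysed apart and then pooled.

If V5 stands above the controls, I'll rank antibodies in that co-culture too, reading loss of V5. If neither pairing shows it, I'll proceed while recording the intercellular complex as undetected. The precedent is only one overexpressed pair, so I shouldn't presume either answer.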